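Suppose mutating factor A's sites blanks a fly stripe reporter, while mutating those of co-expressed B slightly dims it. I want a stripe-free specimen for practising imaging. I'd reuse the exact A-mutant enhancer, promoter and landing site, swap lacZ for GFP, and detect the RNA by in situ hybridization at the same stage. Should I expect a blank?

Best answer: GFP's slow maturation is irrelevant, since you're detecting RNA. More interesting is that you're relying on a partial removal, where something left behind can suppress what the rest could do. In yeast binding tests, a trimmed spectrin fragment barely binds until one more helix goes, probably uncovering the site.

Likewise, A might merely keep B from repressing, and mutating both sets of sites might revive the stripe. That would mislead anyone labelling A an activator. But you need only silence, and you're keeping the very enhancer that gives it. Whether it lacks activation or suffers repression, it is off.

So yes, expect a blank. Swap the reporter gene and stain as usual, with your ordinary positive control. You don't need a double mutant for this job.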